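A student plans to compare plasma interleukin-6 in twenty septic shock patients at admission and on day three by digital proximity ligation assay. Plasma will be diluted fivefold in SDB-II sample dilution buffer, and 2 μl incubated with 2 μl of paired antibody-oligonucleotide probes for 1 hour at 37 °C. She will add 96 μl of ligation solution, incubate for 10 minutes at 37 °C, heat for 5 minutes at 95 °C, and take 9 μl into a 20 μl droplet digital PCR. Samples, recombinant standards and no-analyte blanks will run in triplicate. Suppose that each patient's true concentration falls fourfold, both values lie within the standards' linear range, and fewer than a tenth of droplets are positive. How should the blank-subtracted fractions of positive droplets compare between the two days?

Each patient's blank-subtracted positive fraction on day three should be about a quarter of the admission value.

Within the linear range, the number of ligated templates above background is proportional to the interleukin-6 concentration. With fewer than a tenth of droplets positive, few hold more than one template, so the positive fraction is nearly proportional too. Even at the upper limit, 10% positive would fall to about 2.6%, ignoring background, which is a ratio of roughly 3.85. Converting each fraction p to −ln(1 − p) before subtracting the blank removes this slight compression.

Could inhibitors in plasma distort the comparison? Plasma is diluted tenfold during antibody binding, 250-fold during ligation and about 550-fold in the PCR, leaving little to inhibit either enzyme, and endpoint droplet counting tolerates modest losses of PCR efficiency. Any remaining effect on binding should be similar in the same patient's two samples and largely cancel in the ratio. She should see an approximately fourfold drop.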